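Neuroscientists expect activated neurons to make the marker c-fos. In mouse hunger neurons, however, an engineered Gs-coupled receptor can stimulate feeding without detectably raising it, for reasons nobody knows. Staining more mice is a poor substitute for changing markers.

Biochemists expect biotin-tagging enzymes to label themselves. AirID on its own doesn't detectably do so, perhaps lacking accessible lysines, yet it labels other proteins. Each field's favourite test relies on a side effect that can be missing.

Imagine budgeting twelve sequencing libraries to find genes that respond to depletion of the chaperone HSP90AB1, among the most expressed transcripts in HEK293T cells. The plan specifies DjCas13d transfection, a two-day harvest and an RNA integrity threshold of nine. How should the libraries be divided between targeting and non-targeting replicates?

Any division assumes that samples passing one indirect test are sound, and such tests overlook activity that takes another route. Ribosomal damage is the dispensable side effect here. DjCas13d, activated by an abundant target, can cut other RNAs and shift hundreds of genes without it. Control guides don't activate the enzyme, so replication would merely lend confidence to an inflated list.

Settle the enzyme by target abundance first. Here that means hfCas13d, typically similar in knockdown and much less disruptive. The evidence across labs is mixed, so before sequencing, check each enzyme for guide-dependent loss of an untargeted reporter at 24 to 48 hours. Then spend the libraries on hfCas13d, six targeting and six non-targeting.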